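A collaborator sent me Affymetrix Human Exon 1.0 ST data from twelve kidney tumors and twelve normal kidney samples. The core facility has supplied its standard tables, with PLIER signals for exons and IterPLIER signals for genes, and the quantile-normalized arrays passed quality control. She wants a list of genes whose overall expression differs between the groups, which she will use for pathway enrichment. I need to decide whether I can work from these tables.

Seeing those two summaries side by side makes me pause, because they cause trouble in a splicing index. There, the gene's log2 change is subtracted from the exon's. IterPLIER changes tend to be larger than PLIER changes, so the remainder suggests skipped exons in rising genes and included exons in falling ones. For that job I would redo both levels with RMA and check that the index was unrelated to gene fold change.

But her question is about overall gene expression. I will never subtract one kind of estimate from the other, and the exon table does not enter the analysis. The mismatch has nowhere to act. For finding differentially expressed genes, IterPLIER and RMA perform much alike, so reprocessing would gain little.

I will use the facility's gene table as usual. I will make sure it is on a log2 scale, drop genes that are not expressed, test tumor against normal, and control the false discovery rate. She will get the list, along with all tested genes as her enrichment background.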